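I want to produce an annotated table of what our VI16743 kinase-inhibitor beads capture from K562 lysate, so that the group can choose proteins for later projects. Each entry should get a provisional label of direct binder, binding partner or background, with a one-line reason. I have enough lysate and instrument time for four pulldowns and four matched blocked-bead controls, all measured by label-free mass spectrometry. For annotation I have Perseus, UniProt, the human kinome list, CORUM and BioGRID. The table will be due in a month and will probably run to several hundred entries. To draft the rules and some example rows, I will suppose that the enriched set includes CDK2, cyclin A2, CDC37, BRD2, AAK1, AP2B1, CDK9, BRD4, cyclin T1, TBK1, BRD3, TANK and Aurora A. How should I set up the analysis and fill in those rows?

Blocked beads will identify proteins that stick to the matrix, and four replicates should be adequate for clear enrichment. Missing control values could exaggerate weak hits, but detection counts will expose those. The harder problem is that a protein binding the inhibitor and one riding on a captured kinase give the same enrichment. The obvious rule, that kinases are direct and their database interactors are partners, cannot separate them.

That rule is probably safe for cyclins and adaptors, which have no obvious pocket for the compound. BRD4 is different. Its association with CDK9 and cyclin T1 offers a tidy explanation, but BET bromodomains can bind some kinase-inhibitor scaffolds in their acetyl-lysine pockets. BRD2 and BRD3 share those domains while lacking BRD4's C-terminal P-TEFb-binding region, so finding all three makes me suspect direct capture. Shared chromatin could also bring them down together, so this remains an inference. Still, calling them partners risks sending someone after a kinase complex that does not explain their presence.

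I will run the four pairs, log-transform in Perseus, require detection in three pulldowns, impute missing control values, and call enrichment at 5% FDR and at least twofold. Proteins failing that test will be provisional background. Before assigning any partner from CORUM or BioGRID, I will check UniProt for a ligand-binding domain shared with other enriched proteins.

CDK2, CDK9, AAK1, TBK1 and Aurora A will each read "direct binder, enriched kinase with an ATP pocket." Cyclin A2 will read "partner, activates CDK2," cyclin T1 "partner, activates CDK9," AP2B1 "partner, subunit of the AAK1-associated AP-2 complex," TANK "partner, TBK1 adaptor," and CDC37 "partner, kinase co-chaperone." BRD2, BRD3 and BRD4 will read "suspected direct binder, shared bromodomains, untested by competition," with BRD4's reason adding that capture through CDK9 may contribute.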